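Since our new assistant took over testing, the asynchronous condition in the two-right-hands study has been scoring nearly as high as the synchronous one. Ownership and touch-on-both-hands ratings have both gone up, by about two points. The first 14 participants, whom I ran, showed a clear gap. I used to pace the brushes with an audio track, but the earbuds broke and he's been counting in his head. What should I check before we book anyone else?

Check his asynchronous brushing first, because it has most likely drifted towards synchrony. Keeping two hands out of step is hard without a cue, and strokes that overlap or fall within roughly 300 ms of each other can still produce the illusion. That would raise both ratings, as you've seen.

Before correcting him, film him running both conditions on a colleague, with both brushes in shot, then film yourself using the track. Step through the videos and compare the gap between stroke onsets, any overlap, and which fingers are touched. You want at least 500 ms between onsets, with one brush lifted before the other lands. Replace the earbuds whatever you find, keep the track inaudible to participants, and have him practise until a full run passes on video. A separate cue in each ear makes alternating easier.

If his timing is fine, listen to his instructions. Saying something like "you should start to feel both hands" can lift ratings, so give him a fixed script and let participants answer privately. Raised control statements, if you have them, would support this explanation. Then check that hand spacing, draping and condition labels match yours. Occasional swapped labels would also pull the synchronous mean down, so an unchanged mean there argues against that.

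Once he's retrained, try three or four naive volunteers, each tested by both of you in alternating order. If only you get the gap, compare the videos again and do the brushing yourself meanwhile. If neither does, look at changes in the setup or recruitment, such as students who have just had a lecture on the illusion.

Keep his existing data, flagged by experimenter and pacing method. If the video confirms the fault, replace that whole batch regardless of individual scores, record the decision before testing resumes, and report the results with and without it.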